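A mutation built to abolish one function often harms a second, and the first is then held responsible for everything. For example, making a secretory protein's export motif acidic can also block addition of a nearby sugar chain in cell-free translation, possibly by hindering recognition. The sugar's attachment site is unchanged, so inspecting it gives no warning.

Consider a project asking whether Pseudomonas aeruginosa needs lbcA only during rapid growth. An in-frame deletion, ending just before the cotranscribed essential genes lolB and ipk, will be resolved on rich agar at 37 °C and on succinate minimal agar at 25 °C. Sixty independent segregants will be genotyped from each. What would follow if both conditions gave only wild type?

Both tests rely on the same alteration, so any unintended injury could recur and pass for confirmation. LbcA is the counterpart of the export motif, while lolB and ipk resemble the sugar site, unaltered but perhaps no longer working adequately. Their poor expression could make LbcA look necessary at any growth rate.

That conclusion would be wrong, because an in-frame design doesn't ensure harmlessness. This gene resists such deletion yet tolerates replacement by aacC1, exclusively in the operon's direction. The cassette's promoter probably maintains the neighbours, though this is unproven. Build that allele, with its promoter, no terminator and lolB's translation signals intact. Counterselect under gentamicin, establish that vector and lbcA are absent, and compare growth in both conditions without removing the cassette.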